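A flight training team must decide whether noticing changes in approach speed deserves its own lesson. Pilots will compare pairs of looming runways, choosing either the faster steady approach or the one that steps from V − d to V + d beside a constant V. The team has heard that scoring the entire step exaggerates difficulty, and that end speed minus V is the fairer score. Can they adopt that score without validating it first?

Question 1: Is validation needed before rescoring?

No, they can switch now. The entire step is exactly twice the difference between approaches, and makes equally sensitive pilots seem about 1.4 to 2 times worse.

Question 2: Would matching thresholds then mean equal sensitivity?

They would only if pilots compare beginning or ending speeds, the leading explanation for looming displays, though using the step inefficiently can also produce a match.

Question 3: What should guide the decision?

Report both scores, and treat change as harder only if threshold d reliably exceeds the steady threshold at the same accuracy.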